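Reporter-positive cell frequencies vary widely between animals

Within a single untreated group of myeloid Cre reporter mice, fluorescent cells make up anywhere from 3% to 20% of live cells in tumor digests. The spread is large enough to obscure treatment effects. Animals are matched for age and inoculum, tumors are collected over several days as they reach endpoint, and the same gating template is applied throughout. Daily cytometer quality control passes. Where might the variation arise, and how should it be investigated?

The likeliest source is collection at endpoint on different days, which combines differences in tumor growth, necrosis and ulceration with differences between digests. Percentage of live cells is especially sensitive to preparation, because losing fragile tumor cells inflates the myeloid fraction. Variable Cre recombination is the next candidate.

Start with the existing files. Plot frequency against harvest day, viability, tumor weight and time to endpoint, and check that the template fits each sample. Clustering by day or viability suggests processing, while a trend with size or ulceration suggests biology.

Next, stain a few tumors and matched blood for CD45, CD11b, Ly6G and F4/80, including a reporter-negative tumor for autofluorescence. If the labeled fraction within each subset is high and steady, the reporter is fine. With Lyz2-Cre, tumor neutrophils can be much less well labeled than blood neutrophils or tumor macrophages, so a changing cell mix alone could shift your total. This doesn't hold in every model, so compare those fractions, and count by surface markers if labeling is low. If labeling varies between mice in blood too, recheck genotypes and Cre dosage. Widespread lymphocyte labeling suggests germline recombination. Also mince each tumor, mix it and digest two halves separately, since disagreement between them measures technical noise.

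For the next experiment, harvest on one fixed day before endpoint, balance groups across batches, and standardize tissue mass, enzyme lot and digestion time. Report cells per gram using counting beads, alongside percentage of CD45-positive cells. If duplicates agree and labeling is steady, the remaining spread is biological and should determine your group sizes.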